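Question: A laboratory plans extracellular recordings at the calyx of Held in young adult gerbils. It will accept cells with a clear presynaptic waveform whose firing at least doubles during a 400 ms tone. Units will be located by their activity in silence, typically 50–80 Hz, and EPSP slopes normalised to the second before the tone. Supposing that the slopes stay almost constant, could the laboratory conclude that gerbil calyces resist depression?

Model answer: One might suspect an ineffective tone, but every accepted cell at least doubles its firing. The weakness is that the experiment compares more input with some input, while interpreting it as a comparison with none. A response that has been largely used up by a background supply looks like an inability to respond. Thus maltose-binding protein from mammalian cells can fail to close when given maltose, probably because a host molecule has closed it beforehand.

These calyces may likewise be weakened by their own 50–80 spikes a second, and searching by ear for active units favours the busiest. Depression would be underestimated, and a susceptible synapse called resistant. For gerbils this is a suspicion that needs testing.

The precedent is in mice. Hybrids of 129S2 and C57BL/6J fire spontaneously near 60 Hz and scarcely depress with sound, probably owing to tonic depression. Young adult C57BL/6J mice are the better choice, because they fire at under half that rate, and their cells below 20 Hz lose about 40% of their strength. The gerbil laboratory should therefore run a pilot, searching with sound so as to find quiet units, and plot depression against spontaneous rate. Taking 20 Hz as a provisional boundary, it should analyse the quiet cells separately. If background firing is concealing depression, these should depress most.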